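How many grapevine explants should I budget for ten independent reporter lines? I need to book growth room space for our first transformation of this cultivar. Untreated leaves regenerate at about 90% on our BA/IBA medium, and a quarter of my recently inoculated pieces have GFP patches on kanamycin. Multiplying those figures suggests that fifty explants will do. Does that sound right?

**Best answer:** Fifty could leave you with no lines, because that multiplication assumes infected cells under selection regenerate like untreated leaves. Before booking, compare media on inoculated explants under kanamycin, keeping each recipe through shoot formation. Extra IBA may achieve nothing, so test IAA too, each at 0.1–0.5 mg/L in 0.1 steps. Include 2.5 mg/L BA with 0.4 mg/L IAA, a tentative optimum from one cultivar that your comparison will check. Then divide ten by your confirmed plants per inoculated explant. Even an optimistic 2% means 500 explants on average.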